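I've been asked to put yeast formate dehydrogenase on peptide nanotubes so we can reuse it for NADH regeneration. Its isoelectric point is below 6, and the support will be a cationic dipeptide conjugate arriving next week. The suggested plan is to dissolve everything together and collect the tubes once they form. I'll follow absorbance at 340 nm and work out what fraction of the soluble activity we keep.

What matters most is what the enzyme sits in while the tubes grow. With bacterial RubisCO, some of these conjugates are inhibitory when fresh and unassembled, whereas the isolated tubes do little. Mixing everything together then gives low recovery that shifts with the powder batch. I can't assume my dehydrogenase responds the same way, but about four days of preparation avoids that exposure.

The charge looks suitable, since my enzyme will be negative at pH 8. I'll make 10–20 mM peptide, without protein, in 50 mM Bicine-NaOH and 10 mM magnesium chloride at pH 8.0. It gets 15 seconds of sonication and 64–72 hours at room temperature.

Next comes the step I mustn't skip: an hour at 418,000 g and 4 °C, after which I throw away the supernatant and take up the pellet in new buffer. The RubisCO inhibitor is probably monomer, possibly leftover trifluoroacetic acid (TFA), and this handles both.

I'll borrow the RubisCO loading conditions as a start, with about 0.8 mg/mL scaffold and no more than 1 mg/mL enzyme for 16–20 hours at 4 °C. Then I'll pellet again, resuspend, and divide total recovered activity by that of an equal input of free enzyme. RubisCO keeps roughly half to four-fifths, which is only a guide here.

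To see whether later runs could be simpler, I'll incubate replicates for the loading time with buffer, newly made peptide at working strength, equivalent isolated tubes, or a peptide-free blank matched for measured pH and TFA. I'll assay them unspun. Inhibition by peptide but not the blank implicates peptide, while similar inhibition by both points to TFA or acidity. Either keeps the isolation step. If neither inhibits, I can try the one-pot route. If isolated tubes cost well over half the activity, I'll change scaffold or loading.

The first batch will be assembled and isolated before it meets any enzyme.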